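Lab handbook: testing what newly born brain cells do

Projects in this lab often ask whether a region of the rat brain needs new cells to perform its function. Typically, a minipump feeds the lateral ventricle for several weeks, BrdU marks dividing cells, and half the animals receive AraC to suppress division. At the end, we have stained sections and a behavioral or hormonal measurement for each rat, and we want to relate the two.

A quick reading can wrongly conclude that a region makes no new cells, or that its new cells do nothing, when neither drug reached its progenitors. Ventricular BrdU and AraC act mainly near the ventricles and appear to miss lateral regions such as the medial amygdala, even after four weeks.

1. Choose routes by where the progenitors divide, because that is where the drugs must act. Co-infusion suits periventricular hypothalamic nuclei. For a lateral target whose cells have an unknown birthplace, assume the pump misses them.

2. For lateral targets, omit BrdU from the pump and inject both groups intraperitoneally, so that blood distributes the label. General practice suggests 50–200 mg/kg once daily throughout treatment. Use the lowest dose that gives reliable counts without impairing growth. Treat counts as relative, since injections catch only some divisions.

3. Compare AraC with vehicle before the main experiment, using injected BrdU. This step matters most, because improving the label's reach does nothing for the inhibitor's.

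4. Count the target and a periventricular control, such as the anteroventral periventricular nucleus. The control separates a failed infusion from one with limited reach. For each region, calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count).

5. Proceed if both regions show knockdown. If neither does, check delivery and dose. If only the control does, the pump works but probably misses your progenitors, so change targets or try local infusion and validate that separately.

6. Interpret unchanged function only after demonstrating local knockdown, since otherwise the cells may still be there. Do not assign changed function to one nucleus, because ventricular AraC affects several regions together.

The evidence for limited reach is preliminary and qualitative, and it supplies no cutoff distance. Repeat steps 3 to 5 for each new region, dose or species.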